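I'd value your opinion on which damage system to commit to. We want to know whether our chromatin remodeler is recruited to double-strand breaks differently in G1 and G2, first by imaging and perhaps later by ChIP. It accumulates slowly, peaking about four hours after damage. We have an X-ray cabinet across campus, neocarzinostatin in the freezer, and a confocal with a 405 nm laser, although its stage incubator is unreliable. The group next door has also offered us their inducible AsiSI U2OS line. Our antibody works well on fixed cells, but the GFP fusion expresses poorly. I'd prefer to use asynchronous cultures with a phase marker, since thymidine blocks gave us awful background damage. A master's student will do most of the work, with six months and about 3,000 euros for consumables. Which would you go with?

I'd commit to the AsiSI line. It suits your fixed-cell antibody and slow recruitment, and its breaks occur at known sites, making later ChIP straightforward.

Start with 300 nM 4-hydroxytamoxifen and fix at 0, 2, 4 and 8 hours, alongside vehicle controls. Add 10 µM EdU from just before induction until fixation, then divide the EdU-negative nuclei into G1 and G2 by integrated DAPI intensity. This excludes cells that replicated during treatment. Measure remodeler enrichment within gamma-H2AX foci, per focus, since G2 cells have twice as many sites. Cells cut in G2 may divide and carry foci into your G1 group, so check that any G1 recruitment persists with nocodazole present from an hour before induction. Fix these by four hours, as prolonged arrest itself causes damage.

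Have the student spend the first month confirming recruitment, trying brief detergent pre-extraction if nuclear background hides it. Your budget should cover imaging and pilot ChIP-qPCR, although phase-specific ChIP will require sorting. Ask your neighbours for their validated primers too.

The drawback is that AsiSI cuts repeatedly and favours accessible chromatin. I'd therefore confirm the main result with a 15-minute neocarzinostatin pulse at around 100 to 200 ng/ml, which is also your fallback if AsiSI recruitment is weak. The X-ray cabinet is worth the walk only if you need precise doses, and I'd skip the laser given your stage incubator and poor fusion.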